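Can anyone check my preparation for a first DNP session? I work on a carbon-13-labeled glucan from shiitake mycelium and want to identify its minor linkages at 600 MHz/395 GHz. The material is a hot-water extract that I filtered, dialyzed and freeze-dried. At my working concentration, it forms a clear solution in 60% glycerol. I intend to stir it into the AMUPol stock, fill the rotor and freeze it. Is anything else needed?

Best answer: Your plan is fine. Fungal samples can need more work when they consist of intact mycelium. There, mixing may give no enhancement, probably because the radical cannot get close to the densely packed wall polymers, and the remedy is 10–15 minutes of grinding in the radical solution. Your glucan has been extracted and forms a clear solution. It shares one liquid with the radical and has no wall to penetrate, so grinding would add nothing.

1. Make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume. This solvent freezes as a glass, which keeps the radical evenly distributed.

2. Add enough glucan to 50 µL to reach your working concentration. Stir or pipette until it has dissolved and the viscous liquid is uniform, then spin briefly to clear bubbles.

3. Fill a 3.2 mm sapphire rotor to the volume your facility recommends. Seal it for a liquid sample and cool it to about 100 K.

4. Record two carbon cross-polarization spectra under magic-angle spinning, one with microwaves and one without. Keep the scan count, recycle delay and all other settings identical.

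5. Calculate ε = I(on)/I(off) from the anomeric signals at about 99–105 ppm. These report on your glucan, whereas glycerol overlaps several of the other sugar carbons.

6. Measure the polarization buildup time on the same signals. A recycle delay of about 1.3 times that value gives the best sensitivity per unit time for a single-exponential buildup.

7. Use the signal-to-noise ratio you actually obtain to set the length of the linkage experiments.

If neither the glucan nor the solvent is enhanced, check the radical stock and ask the operator to confirm microwave delivery. Otherwise, go straight on to your correlation spectra with the stirred sample.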